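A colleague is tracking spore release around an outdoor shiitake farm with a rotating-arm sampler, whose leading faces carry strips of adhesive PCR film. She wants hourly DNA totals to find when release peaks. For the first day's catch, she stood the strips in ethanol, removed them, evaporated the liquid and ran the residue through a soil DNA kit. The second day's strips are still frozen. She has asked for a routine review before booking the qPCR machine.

The preparation needs to change before the remaining strips are thawed. Whether spores land on film passively or are struck by a spinning arm, a solvent soak followed by drying can lose all detectable DNA. The reason is unsettled, and neither acetone nor a longer soak is a dependable fix. Negatives from the first day would not demonstrate an absence of spores.

She should beat the strips directly, which can be expected to recover about as much as pipetting the spores into the tube. A 3 × 1 cm length, looped with only its edges joined, goes into a PowerSoil Pro bead tube with 800 µL of lysis buffer. It needs six 45-second beats at 4.5 m/s, in two groups of three, with 15-second rests within groups and ice after each. She can then finish purification with about 36 µL of eluent.

Beforehand, she should compare a spiked spare strip with an equal film-free dose of shiitake spores and check that the glue has not come away in lumps. Greased arms would require separate validation.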